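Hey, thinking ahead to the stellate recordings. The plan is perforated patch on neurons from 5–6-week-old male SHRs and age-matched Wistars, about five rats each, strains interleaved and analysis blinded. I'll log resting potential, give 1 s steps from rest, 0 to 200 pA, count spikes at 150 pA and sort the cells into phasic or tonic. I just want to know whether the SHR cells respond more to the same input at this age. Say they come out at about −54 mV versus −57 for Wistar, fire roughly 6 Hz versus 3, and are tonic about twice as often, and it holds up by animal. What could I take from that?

My first thought is that stepping from rest starts the strains at different voltages, so the SHR cells could have fewer sodium channels available. A 3 mV shift might cost roughly several to fifteen percentage points of availability. That would tend to restrain their firing, so it could hardly explain a doubling. Starting closer to threshold may help them, but that is part of the native response you want to measure.

Then I wonder what the recording itself does. Amphotericin or nystatin, if that's your perforant, passes small ions, so the pipette solution influences intracellular chloride and adds a Donnan offset to the junction potential. Those offsets can be as large as your 3 mV difference, but with identical solutions they should be shared by both strains. If the patch ruptures, the perforant can make the cell leaky and dialysis can run down the M-current, altering phasic firing. That would have to happen preferentially in SHR cells, and sudden falls in access resistance should reveal it. Even 30 MΩ of access adds only 4.5 mV of recording error at 150 pA, without changing the delivered current or hiding spikes.

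If you dissociate and culture the ganglia, enzymes, loss of processes and NGF can also change excitability. Both strains get the same treatment, and I see no particular reason for it to create this pattern, although the absolute rates will belong to your preparation.

I would take the result as showing that stellate neurons from 5–6-week-old male SHRs respond more to the same current than Wistar neurons, firing about twice as much at 150 pA and more often tonically, before hypertension is usually established. I would put less weight on the small resting difference. Identifying the responsible conductance, or showing that this drives later hypertension, would take separate experiments.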